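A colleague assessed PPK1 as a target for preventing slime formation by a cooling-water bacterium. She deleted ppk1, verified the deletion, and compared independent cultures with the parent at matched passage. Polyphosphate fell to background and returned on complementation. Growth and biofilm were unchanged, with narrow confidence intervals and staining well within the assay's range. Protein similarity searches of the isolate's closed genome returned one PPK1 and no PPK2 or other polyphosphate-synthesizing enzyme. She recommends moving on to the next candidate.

Her recommendation is sound.

A result like this misleads when the organism has another enzyme for the same reaction. One copy can make most of the product while a second, barely visible in a bulk assay, controls the behavior. In Acinetobacter baumannii, for instance, polyphosphate levels depend mainly on PPK1B, but biofilm depends on PPK1A. Such an organism needs a mutant of each copy before the family can be rejected.

Here the closed genome encodes a single enzyme for the reaction. Her deletion has therefore covered the whole family, and the ordinary review applies.

1. Confirm what was removed. The deletion is verified, and the gene inventory came from protein similarity in a complete genome, so it does not depend on gene names or a gappy assembly.

2. Confirm the biochemical effect. Polyphosphate disappeared and came back with the restored gene, which ties its loss to the deletion.

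3. Check that the cultures were comparable. Passage history was matched and growth was similar, so neither is likely to conceal a difference.

4. Read the biofilm comparison with its uncertainty. The intervals are narrow and the stain was not saturated, so a useful reduction should have been visible.

5. Record the conclusion at the level tested. PPK1 is dispensable for biofilm in this isolate under these conditions, and a selective inhibitor is unlikely to prevent it. Other endpoints remain untested.

There is no second copy to disrupt, no combined mutant to build, and no need for an inhibitor experiment to distinguish isoforms. She can proceed to the next candidate.

Duplicate PPK1s appear to be rare. The evidence for their separate roles is also limited, and results from other labs are mixed, so anyone extending her conclusion to a different isolate should check its genome and phenotype first.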